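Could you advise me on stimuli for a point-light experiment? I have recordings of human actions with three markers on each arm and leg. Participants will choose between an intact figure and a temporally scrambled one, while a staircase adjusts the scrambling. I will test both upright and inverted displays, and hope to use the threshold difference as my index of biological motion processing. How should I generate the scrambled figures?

The natural choice is to delay or advance each limb as a unit, but that leaves upright and inverted thresholds nearly equal, even in people who perceive biological motion. Such figures probably still look human. Instead, put each limb's own joints out of step. Pick three random offsets per figure, and deal those same three to every limb's joints in a new order. Participants should then need about twice as much scrambling upside down. Support comes from limited-lifetime displays of two people fighting, so try both versions first if yours differ.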